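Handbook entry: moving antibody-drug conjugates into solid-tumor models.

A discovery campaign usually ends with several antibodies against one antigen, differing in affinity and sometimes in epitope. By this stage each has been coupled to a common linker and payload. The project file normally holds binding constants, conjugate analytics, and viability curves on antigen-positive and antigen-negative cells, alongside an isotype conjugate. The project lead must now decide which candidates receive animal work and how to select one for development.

1. Admit all good-quality conjugates that internalize and retain specific cell binding. Titrate well above Kd so that weaker binding is detected.
2. Never require better killing than isotype in culture. A moderate, fast-dissociating binder can fail that test and perform best in animals. When occupancy, C/(C + Kd), is low at the isotype IC50, background killing masks targeting.
3. If places are scarce, retain a range of affinities and epitopes, because no optimal Kd is established.
4. Match molar doses and drug loading, include the isotype, and lower doses about threefold until candidates diverge. High doses conceal differences.
5. Measure tumors for six to seven weeks, because early responses can give way to regrowth.
6. Stain tumors for human IgG at 24–72 hours and sample blood for at least three weeks. Tight binders tend to remain near vessels, and their faster clearance may emerge late.
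7. Select on durable low-dose control and tolerability, since affinity alone predicts neither reliably. The moderate-affinity advantage rests on limited evidence and may not extend to sparse antigens, blood cancers, or payloads without bystander activity.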